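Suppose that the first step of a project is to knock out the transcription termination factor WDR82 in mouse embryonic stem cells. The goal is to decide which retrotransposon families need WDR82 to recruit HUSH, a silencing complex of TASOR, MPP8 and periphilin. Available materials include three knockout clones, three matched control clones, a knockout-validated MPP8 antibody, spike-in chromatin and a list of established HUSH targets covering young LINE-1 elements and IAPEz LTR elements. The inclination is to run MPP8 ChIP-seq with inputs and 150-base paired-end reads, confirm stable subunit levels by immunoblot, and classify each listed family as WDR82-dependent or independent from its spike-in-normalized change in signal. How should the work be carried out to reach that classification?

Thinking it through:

The sequencer will count repeat-derived fragments recovered with MPP8. Those counts must be assigned to families, scaled between samples and finally interpreted as recruitment of the whole HUSH complex.

Young LINE-1 and IAPEz copies are often too similar to distinguish, even with paired 150-base reads. The question concerns families, however, so fragments that map ambiguously within one family can be counted once and compared with input. Scaling is also covered, since spike-in chromatin preserves a global decline that depth normalization would hide. Three clones per genotype estimate clonal variation, and the immunoblots address loss of subunits.

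The last inference is less secure. Knockout validation shows that the antibody recognizes MPP8, but not that the recovered MPP8 is accompanied by TASOR and periphilin. MPP8 has its own chromodomain, which binds methylated H3K9. IAPEz elements carry dense H3K9me3 maintained by KRAB zinc-finger proteins, KAP1 and SETDB1, largely without HUSH. MPP8 could therefore remain there after WDR82 loss even if transcription-linked recruitment of the complex had failed. At young LINE-1 elements, where the mark depends more on HUSH, the same failure would produce a clear drop. The families would appear to differ in their need for WDR82 when they actually differed in background MPP8 retention. Neither stable protein levels nor membership of a target list excludes this, and it is a credible risk, though not a certainty.

The best course is to keep the proposed experiment and add two things before classifying. First, run spike-in TASOR ChIP-seq with a validated antibody or endogenous tag in the same six clones. Second, profile both proteins in TASOR-null cells to establish each family's signal without intact HUSH. Call a family WDR82-dependent when TASOR occupancy falls reproducibly toward that floor, and independent when clear TASOR occupancy persists within a preset margin of control. Where MPP8 survives TASOR deletion, its persistence after WDR82 loss is uninformative, and a family lacking measurable TASOR enrichment should remain unclassified.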